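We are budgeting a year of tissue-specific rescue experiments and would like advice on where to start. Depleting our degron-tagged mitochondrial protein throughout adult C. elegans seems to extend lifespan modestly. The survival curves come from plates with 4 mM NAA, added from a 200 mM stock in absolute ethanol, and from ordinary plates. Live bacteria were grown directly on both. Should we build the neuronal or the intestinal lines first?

Hold off on both until you know there is a protein-dependent effect to rescue. Eating less can extend worm lifespan, and high-dose NAA in ethanol, like IAA, may leave a smaller lawn than the potassium salt K-NAA in water. Your treatment also carries 100 × 4 ÷ 200 = 2% ethanol that your controls lack.

Spend the first week comparing equally inoculated plain, solvent and auxin plates. The lawn difference is not well measured, so see how yours behave. Make K-NAA at 250 mM in water and use 4 mL per liter for 1 mM, going higher only if the protein persists.

Next, run a small lifespan experiment with both K-NAA and IAA. Give K-NAA a plain control and IAA an ethanol-matched one, and put untagged worms on every condition. Provide identical portions of concentrated, pregrown bacteria if the lawns vary. Both auxins belong in this test because their phenotypes can diverge, with no dependable favorite, and your effect is modest.

Fund the rescue lines if the extension survives equal feeding and requires the tag. Then keep that formulation throughout.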